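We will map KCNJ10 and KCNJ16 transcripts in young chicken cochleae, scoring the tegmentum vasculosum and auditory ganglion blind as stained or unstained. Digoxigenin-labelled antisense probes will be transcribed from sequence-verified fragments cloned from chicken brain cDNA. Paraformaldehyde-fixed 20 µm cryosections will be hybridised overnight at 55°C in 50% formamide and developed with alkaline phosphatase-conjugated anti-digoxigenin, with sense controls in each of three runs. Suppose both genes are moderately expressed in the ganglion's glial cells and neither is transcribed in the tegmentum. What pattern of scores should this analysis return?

A blank tegmentum only means something if the probes work, so I would first consider detection failure. Your templates are sequence-verified chicken fragments, and their brain origin should not matter because the cochlea transcribes the same genes. For a typical probe of several hundred bases, the RNA duplex melts at roughly 75–85°C in 50% formamide and standard salt, leaving 55°C comfortably below it. Probe at a few hundred ng/ml is about nanomolar, ample for overnight hybridisation, and alkaline phosphatase accumulates product for hours. Moderate expression, roughly tens of copies per cell, should be visible in 20 µm sections. The ganglion also provides a positive control for each probe within the same tissue.

The opposite risk is false staining in the tegmentum, from endogenous phosphatase or related Kir transcripts. Overnight heating in formamide removes much endogenous activity, and any remainder would also appear with the sense probes. Paralogues with roughly 30% or more mismatch lose about 30°C of duplex stability, so they should largely fail to survive hybridisation and ordinary stringent washes. Neither is likely to change a binary score.

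You should therefore find the auditory ganglion stained and the tegmentum vasculosum unstained for both KCNJ10 and KCNJ16, with sense controls unstained, in all three runs. The ganglion signal should lie in small glial cells around and between the neuronal cell bodies, although your regional score will simply record it as positive.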